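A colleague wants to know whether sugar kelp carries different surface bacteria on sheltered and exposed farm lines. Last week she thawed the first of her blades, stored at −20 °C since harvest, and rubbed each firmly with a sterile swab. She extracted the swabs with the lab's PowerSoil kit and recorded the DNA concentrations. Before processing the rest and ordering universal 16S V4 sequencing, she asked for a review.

Replace the swabs with a wash, because rubbing ruptures kelp cells and their chloroplast DNA consumes reads. Shake thawed pieces in sterile phosphate-buffered saline with 1% BFR Peroxyvir, a detergent–enzyme biofilm remover (two hours, 25 °C, 180 rpm). Clear debris at 300 × g for 15 minutes, then pellet bacteria from the supernatant at 10,000 × g for 10 minutes at 4 °C. PowerSoil can carry over more chloroplast DNA, so try the bead-free QIAamp Fast DNA Stool kit. Judge extracts by whether they amplify undiluted, since for kelp, inhibitor removal outweighs yield.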